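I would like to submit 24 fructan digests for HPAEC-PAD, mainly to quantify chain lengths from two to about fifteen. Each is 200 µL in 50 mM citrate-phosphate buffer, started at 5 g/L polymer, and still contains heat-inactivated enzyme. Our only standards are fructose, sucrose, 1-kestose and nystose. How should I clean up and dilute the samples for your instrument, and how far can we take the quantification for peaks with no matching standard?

Dilution and filtration should be enough. Spin at about 15,000 g for 10 minutes, dilute 10 µL of supernatant to 1 mL with ultrapure water, and pass it through a rinsed 0.2 µm PES filter. That gives 50 mg/L carbohydrate and 0.5 mM buffer, so desalting is unnecessary. For high enzyme loads, use a 10 kDa spin filter, rinsed to remove glycerol, and check recovery of the longer chains.

Please submit two representative digests first at 1:20, 1:50 and 1:100 so we can settle the dilution and vial volume. Include an enzyme and buffer blank, plus undigested polymer given the same heating, since hot acidic buffer can hydrolyse fructans. Keep the remainder frozen.

Your four standards, at roughly 0.5 to 20 mg/L, will quantify those four compounds. PAD response varies with length and linkage, generally falling per unit mass as chains lengthen, so report other peaks as nystose equivalents. These compare the same peak well across samples but do not give a true mass distribution. Chain length assignments will also be tentative, because levan oligomers and chains lacking glucose elute differently from your inulin-type standards.

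A chicory inulin or partial levan digest, whichever matches your polymer, helps with counting peaks. For absolute amounts, you would need purified standards or HPLC with refractive index detection, which responds nearly uniformly by mass but resolves long chains less well.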